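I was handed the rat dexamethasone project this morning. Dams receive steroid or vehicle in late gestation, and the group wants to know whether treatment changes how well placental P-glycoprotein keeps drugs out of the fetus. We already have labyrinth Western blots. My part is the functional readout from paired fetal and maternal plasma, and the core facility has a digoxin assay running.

Most people would infuse digoxin and compare ratios, given its record in brain. But I need to think about its route. Rats, like mice, have two syncytial layers coupled by gap junctions. In mice, P-gp lies where those layers meet, and narrow drugs that cross membranes poorly seem to travel through the junctions, avoiding it. An unchanged digoxin ratio could hide a real steroid effect.

I'll use paclitaxel, which crosses membranes readily and, at 1.6 nm across, exceeds the roughly 1.4 nm pore. I'll pilot a rat infusion rate, confirm a plateau, and collect both plasmas on the same gestational day in every group.

The steroid might also shift plasma proteins, so each group needs equilibrium dialysis. My endpoint will be (fetal concentration × fetal unbound fraction)/(maternal concentration × maternal unbound fraction).

The bypass is only inferred even in mice, and I can't borrow their effect sizes. I'll add an inhibitor arm to see how far blocking P-gp moves this endpoint in rats.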